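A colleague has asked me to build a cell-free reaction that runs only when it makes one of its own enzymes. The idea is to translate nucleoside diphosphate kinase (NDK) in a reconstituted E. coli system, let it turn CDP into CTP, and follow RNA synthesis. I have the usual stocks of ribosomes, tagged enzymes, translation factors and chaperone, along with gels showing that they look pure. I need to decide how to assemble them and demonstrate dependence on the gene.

Skipping the NDK tube will not be enough. At micromolar protein concentrations, a 0.1% impurity that I would miss on a gel gives nanomolar host enzyme.

Above all, I should omit trigger factor. Its preparations can stay rich in NDK activity after purification that cleans other proteins, and translation can do without it. If my product needs this chaperone, I must find a demonstrably clean batch.

Next I will test every component, before and after cleaning, at twice its working concentration. Each gets 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. I will read ATP fluorometrically, including controls lacking CTP because myokinase makes ATP from ADP alone.

All remaining tagged proteins go over two successive affinity columns. I will begin with high salt and nonionic detergent washes and let the assay guide adjustments.

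For ribosomes, my base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I will dilute them twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, then pellet at 150,000 g for two hours at 4°C. After rinsing and dissolving in base buffer with 30 mM KCl, I will repeat the wash. Three rounds of tenfold dilution in that low-salt buffer and concentration on a 30 kDa filter will clear the residue.

Then I will compare the assembled mixture with a blank and 1.6 and 16 nM NDK, and confirm that NDK mRNA stimulates RNA synthesis. Yield needs checking too. It may support the reaction yet be too low to quantify on a gel, so I will reserve some less purified mixture for expression checks.

All this rests on one laboratory's preparations, and other washes might work equally well. Whether creatine kinase and myokinase must go is unsettled, so I will measure background CTP formation with and without each.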